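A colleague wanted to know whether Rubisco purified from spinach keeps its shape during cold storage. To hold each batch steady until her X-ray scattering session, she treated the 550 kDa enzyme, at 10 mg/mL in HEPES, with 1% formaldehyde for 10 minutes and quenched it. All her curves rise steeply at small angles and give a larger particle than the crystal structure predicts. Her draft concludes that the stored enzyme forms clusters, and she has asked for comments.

The detail that stands out is 1% formaldehyde, a dose meant for cells, applied to a purified protein. Cells probably tolerate it because crowding restrains their proteins. In solution, it can aggregate proteins and disrupt assemblies within 10 minutes, inflating apparent size and mass. Her treatment may have made the clusters, so she should repeat the work as follows.

1. Switch to the NHS ester BS³, dissolved just before use in amine-free buffer near pH 7.4. At 1-10 mM, it generally leaves scattering essentially unchanged for up to an hour.
2. Start near 1 mM for 30 minutes, then quench with 20-50 mM Tris, pH 8. Molar excess is reagent concentration (mM) times protein mass (kDa), divided by protein concentration (mg/mL), which gives 55 per complex here. Use less for dilute batches.
3. Run a time course beside untreated enzyme. Choose the mildest condition that links enough subunits on a denaturing gel.
4. Subtract matched backgrounds and overlay treated and untreated curves. Reject conditions that add intensity at scattering vectors q below about 0.5 nm⁻¹ or smear the oscillations. An upturn proportional to q⁻⁴ indicates large, compact aggregates. Any clusters caused by storage will also appear in the untreated sample, which the crystal structure cannot reveal.

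If formaldehyde is unavoidable, she should use 0.1% for 10-20 minutes, quench with 500 mM Tris, pH 8, and leave gel samples unheated. Longer exposure causes changes even at this dose, and weak linkage calls for changing reagent before adding more.

This guidance rests on a few proteins near her concentration, so her own control has the final say. She should not assume that gel filtration will rescue the old samples. Finally, matching curves establish only overall shape, so any claim about activity needs a separate assay.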